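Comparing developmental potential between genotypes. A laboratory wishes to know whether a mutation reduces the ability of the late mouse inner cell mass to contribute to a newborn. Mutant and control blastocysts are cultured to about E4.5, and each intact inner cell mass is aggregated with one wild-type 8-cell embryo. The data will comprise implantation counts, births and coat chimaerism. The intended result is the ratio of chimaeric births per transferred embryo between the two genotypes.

This ratio reflects potential only if both groups are assembled correctly. Each donor must be placed with its primitive endoderm against the host blastomeres. Outward-facing endoderm remains at the surface instead of being covered by trophectoderm, and the embryo fails before term regardless of genotype. Because it can still implant, the loss resembles a postimplantation mutant phenotype. Random pairing thus reduces births in both groups and can distort their ratio if orientation differs between them.

Breed a live endoderm reporter, such as Pdgfra-H2B-GFP, into both lines. Under fluorescence, aim the labelled layer at the host and join the pair in M2 with 300 µg/ml phytohaemagglutinin. Rinse, place in KSOM under oil, verify the orientation, and transfer about 24 hours later to the oviducts of day-one pseudopregnant recipients.

For each genotype, first stain a 48-hour pilot batch for CDX2 to establish that trophectoderm fully encloses the donor. Then divide chimaeric births by correctly oriented embryos transferred, and compare those rates. Normalising unoriented pairs to implantation sites does not repair the estimate, since wrongly assembled embryos enter that denominator too.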